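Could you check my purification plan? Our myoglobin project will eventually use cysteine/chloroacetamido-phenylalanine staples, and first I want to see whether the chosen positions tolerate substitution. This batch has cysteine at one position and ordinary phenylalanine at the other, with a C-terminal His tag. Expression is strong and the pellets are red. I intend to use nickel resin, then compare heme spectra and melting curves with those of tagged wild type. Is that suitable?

Yes, use the nickel resin. His tagging with nickel purification becomes a concern once the protein contains a reactive residue such as chloroacetamido-phenylalanine, when dimers and oligomers can disguise a good staple site. Your present batch has ordinary phenylalanine there, so it carries no electrophile to join chains in that way. Bind the cleared lysate, wash, elute with imidazole, and exchange into your measurement buffer. Handle the tagged wild type identically, and read the spectra and melting curves as a normal test of how well the substitutions are tolerated.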